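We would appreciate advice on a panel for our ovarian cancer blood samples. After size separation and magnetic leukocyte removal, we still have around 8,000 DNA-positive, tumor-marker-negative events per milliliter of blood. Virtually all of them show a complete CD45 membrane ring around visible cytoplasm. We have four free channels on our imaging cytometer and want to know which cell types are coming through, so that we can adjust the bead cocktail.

Use those channels for ordinary leukocyte subset antibodies: CD66b for granulocytes, CD14 for monocytes, CD3 for T cells and CD19 for B cells.

An antibody panel falls short when this kind of enrichment leaves many objects with DNA and no surface markers. Those are often bare nuclei, which need a concanavalin A stain to be scored. Your events have cytoplasm and a complete CD45 ring, so they are intact leukocytes, and there is no reason to spend a channel on the lectin.

Titrate the antibodies, compensate with single-stain controls, and set gates with fluorescence-minus-one controls. Select focused, single, DNA-positive events without tumor markers, then divide the CD45-positive cells by subset. Leave those matching none of the four as other leukocytes. Report each group per milliliter of blood and as a share of the background.

Stain an aliquot taken before the magnet as well, so you can calculate how efficiently each subset is removed. If granulocytes escape preferentially, try adding anti-CD66b beads. If all subsets escape alike, check bead dose and mixing.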